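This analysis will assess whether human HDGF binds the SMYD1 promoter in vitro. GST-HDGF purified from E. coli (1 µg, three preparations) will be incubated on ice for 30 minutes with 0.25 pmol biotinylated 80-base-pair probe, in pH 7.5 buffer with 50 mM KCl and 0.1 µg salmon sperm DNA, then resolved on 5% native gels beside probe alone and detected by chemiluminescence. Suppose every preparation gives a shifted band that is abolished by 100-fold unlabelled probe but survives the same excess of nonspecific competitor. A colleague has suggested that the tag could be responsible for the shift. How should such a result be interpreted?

The tag could produce a shift by binding the probe itself. However, GST has no appreciable affinity for DNA under ordinary gel-shift conditions, and incidental sticking should be competed by unrelated DNA about as well as by the probe. Here the band survives both salmon sperm DNA and a 100-fold excess of nonspecific competitor, yet disappears with unlabelled probe. GST would need a preference for this particular sequence, which is implausible. A co-purifying bacterial protein would need the same preference, making it a much less likely source than HDGF, which has a DNA-binding PWWP domain.

A more credible effect is that GST dimerises, bringing two HDGF molecules together and stabilising their hold on an 80-base-pair probe. This could increase apparent affinity and change the mobility of the complex. It would, however, be strengthening contacts made by HDGF, and would not by itself create discrimination between sequences. It matters mainly for measurements of affinity or stoichiometry, which this experiment, with roughly 19 pmol of protein to 0.25 pmol of probe at a single concentration, does not attempt.

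The result should therefore be interpreted as evidence that recombinant HDGF binds this SMYD1 promoter fragment in vitro, in preference to the competitor tested. The tag is very unlikely to be responsible. A lane containing equimolar GST, roughly 0.5 µg, would answer the colleague directly and is expected to show no shift. Removing the tag becomes worthwhile if the work proceeds to binding constants or the composition of the complex.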